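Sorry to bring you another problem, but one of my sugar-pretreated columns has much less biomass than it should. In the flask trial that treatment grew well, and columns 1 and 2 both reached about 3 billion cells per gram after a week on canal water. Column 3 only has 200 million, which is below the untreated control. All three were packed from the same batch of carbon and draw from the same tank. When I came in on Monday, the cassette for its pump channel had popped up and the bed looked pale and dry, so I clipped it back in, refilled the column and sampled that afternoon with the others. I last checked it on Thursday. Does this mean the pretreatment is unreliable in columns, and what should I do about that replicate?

No, column 3 almost certainly lost its biomass because the cassette came loose. That stops the feed and releases the pinch on the tubing, letting the bed drain. It could have been dry for up to four days, and a few hours of rewetting wouldn't restore it. Columns 1 and 2 agree with each other and with the flask trial.

Exclude column 3 from the treatment comparison because of the documented pump failure, but report its count and what happened. Present the other two as individual values, with n = 2. Check that the control's channel ran normally too.

If you need three replicates, repack column 3 with freshly pretreated carbon and run it for a week alongside a new untreated control, since canal water varies between collections. I wouldn't simply keep the dried bed going, as its history is now different. Only if the repeat is also low with steady flow would I look further, starting with that column's packing.

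Before restarting, check the cassette latch and swap it if it feels loose. Feed from the bottom through a check valve and route the outlet above the top of the bed so it stays submerged if pumping stops. Separate effluent bottles will also show you roughly when a channel failed.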